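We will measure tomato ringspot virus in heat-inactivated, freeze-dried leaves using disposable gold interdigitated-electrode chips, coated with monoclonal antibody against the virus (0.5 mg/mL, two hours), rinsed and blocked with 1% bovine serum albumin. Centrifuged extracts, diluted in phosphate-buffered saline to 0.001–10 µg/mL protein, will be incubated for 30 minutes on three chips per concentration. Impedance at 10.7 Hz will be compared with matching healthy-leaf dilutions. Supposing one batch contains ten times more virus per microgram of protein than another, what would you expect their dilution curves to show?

I'll picture a virus particle going through this. It is heated, freeze-dried and then rehydrated during extraction, so it may arrive as an intact shell or as fragments of coat protein. It needn't be infectious, but it must keep the antibody's epitope and stay in the supernatant. Heating could destroy some epitopes or aggregate some particles. With both batches treated alike, though, a similar fraction should survive in each, costing sensitivity while preserving the tenfold ratio. Only near-complete loss would flatten both curves, and nothing here points to that.

Next it sits in buffered saline for 30 minutes, diffusing until it meets an antibody. Those are mild conditions. Binding may not reach equilibrium, but with equal incubation times, equal virus concentrations should give equal capture. Once bound, it obstructs the electrode interface, which is what impedance at 10.7 Hz mainly senses.

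It also arrives among far more abundant leaf proteins and phenolics. Could those, or another virus, mimic it? The monoclonal antibody makes substantial cross-reaction unlikely unless a close relative is present. The surface is blocked, the extract is very dilute, and matching healthy dilutions reveal ordinary sticking. To hide a tenfold difference, that background would have to rival the specific signal across the useful range. I'd expect it to matter mainly at the highest concentrations.

So I expect both curves to rise above the healthy baseline as protein concentration increases, with the richer batch shifted about one log unit towards lower concentrations. Its signal at 0.01 µg/mL should resemble the poorer batch's at 0.1 µg/mL, provided both lie in the responsive range, and it should stay detectable for about one more tenfold dilution. The curves may merge near baseline and converge if the surface saturates. I would read the tenfold difference from that horizontal shift, since the impedance change at a given dilution will generally be less than tenfold larger.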